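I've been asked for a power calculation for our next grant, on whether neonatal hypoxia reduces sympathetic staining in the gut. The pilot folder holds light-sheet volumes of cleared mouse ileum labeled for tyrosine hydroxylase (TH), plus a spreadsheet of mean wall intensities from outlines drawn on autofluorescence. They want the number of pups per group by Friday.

My answer depends on the pilot's difference and variance, and dissection could distort both. Normal-looking gut may have shed its outer muscle, myenteric plexus included, while outlines made without viewing TH may contain brilliant incoming nerves.

So I'll first hide the labels, build 3D surfaces from both channels and turn them to find missing muscle. I'll accept only wall with both plexuses complete, clip off entering bundles, leave out mucosa and lumen, and recompute summed TH over volume. Those values go into the calculation. How much this matters is unmeasured, so I'll run the old values alongside.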